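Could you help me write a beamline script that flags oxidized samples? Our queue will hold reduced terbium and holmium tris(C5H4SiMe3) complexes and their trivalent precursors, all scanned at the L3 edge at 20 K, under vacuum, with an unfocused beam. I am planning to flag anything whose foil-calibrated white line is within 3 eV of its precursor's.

Your rule would flag every good sample, because these metals gain a 5d electron and shift by 1 eV or less. Add 1:1 sample–precursor mixtures and compute all second derivatives with identical grids and smoothing. Search 2–3 eV below the white line for the precursor's extra minimum. It weakens in mixtures and vanishes on reduction, perhaps because a transition moves under the peak. Flag samples that retain it. Pass the others as mostly divalent once UV-vis before and after scanning supports survival and subsequent air exposure lifts the white line slightly.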